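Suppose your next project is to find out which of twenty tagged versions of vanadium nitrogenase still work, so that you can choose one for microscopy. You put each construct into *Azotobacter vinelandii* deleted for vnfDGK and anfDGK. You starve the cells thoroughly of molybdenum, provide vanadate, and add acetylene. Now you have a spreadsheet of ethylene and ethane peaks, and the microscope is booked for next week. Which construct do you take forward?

You can't choose yet, because even a dead construct could look healthy. This host alone can make parental amounts of ethylene, with the same ethane share, roughly 0.6%. It accumulates NifDK, which plausibly borrows the vanadium cofactor. Neither gas proves that your tagged protein works.

The evidence for this behaviour is narrow, so run the empty host beside its parent in your own medium. If it is active, move your constructs into a host that also lacks nifDK. Confirm that this host gives only background, and then rank the tags against untagged VnfDGK.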